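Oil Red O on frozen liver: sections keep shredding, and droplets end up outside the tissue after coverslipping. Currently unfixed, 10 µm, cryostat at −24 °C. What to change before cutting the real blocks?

Warm the cryostat and fix the sections. Liver shatters at −24 °C, and lipid moves easily in unfixed tissue. Try this on a spare block:

1. Equilibrate for 30 minutes at about −15 °C and cut at 10 µm with a fresh blade. Go slightly colder if fatty liver smears.
2. Collect on charged slides, air-dry for 30 minutes and fix in 10% neutral buffered formalin for 10 minutes.
3. Use freshly filtered stain and keep the 60% isopropanol rinses brief.
4. Use plenty of aqueous mountant and never press the coverslip, since pressure squeezes droplets out. Photograph the same day.

If shredding persists, suspect freezing damage. For tissue not yet frozen, fix overnight in 4% paraformaldehyde and sink in 30% sucrose before embedding.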